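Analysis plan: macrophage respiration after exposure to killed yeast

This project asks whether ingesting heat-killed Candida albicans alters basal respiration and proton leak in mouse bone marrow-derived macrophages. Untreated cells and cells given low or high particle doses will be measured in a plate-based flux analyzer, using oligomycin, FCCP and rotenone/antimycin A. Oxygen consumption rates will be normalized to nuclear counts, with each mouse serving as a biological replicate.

A pilot will determine which wells supply the non-mitochondrial rate. With heavy mycobacterial infection, FCCP followed by rotenone/antimycin A can inflate this rate, even above baseline, making basal respiration and leak falsely low or negative. Whether yeast does likewise is uncertain.

Every condition will have two arms on one plate, each with at least six wells. One will receive all three injections, while the other will have FCCP replaced by vehicle. The arms must track each other until that injection.

If their final rates agree, conventional subtraction will stand. If the FCCP arm finishes higher, both arms will be retained throughout, and the following definitions will apply.

- Background equals the mean post-rotenone/antimycin A minimum in that condition's vehicle arm.
- Basal respiration equals the last baseline rate minus background.
- Leak equals the oligomycin minimum minus background, and should lie between zero and basal respiration.

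Negative estimates will prompt a repeat without FCCP and will never be zeroed or excluded. Maximal respiration will be reported using each arm's background, because the correction is unvalidated for that parameter.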